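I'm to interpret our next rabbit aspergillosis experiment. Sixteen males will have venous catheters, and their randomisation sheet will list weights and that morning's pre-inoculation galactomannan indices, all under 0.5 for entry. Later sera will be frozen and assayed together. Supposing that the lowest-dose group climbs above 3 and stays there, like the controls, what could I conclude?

I'd be judging a treatment by a signal's refusal to fall. That misleads when a subject carries the signal in with it, because no cure need remove what the disease never supplied. Some uninfected rabbits do have persistently high galactomannan, for unknown reasons, and they pass for treatment failures if nobody reads their baselines.

But that requires an animal to start high, and ours will each have a low result in hand before allocation. A later climb is a real change from a known starting point. I'd keep those animals in the analysis, batch the later sera as planned, and conclude that the lowest dose failed to suppress galactomannan.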